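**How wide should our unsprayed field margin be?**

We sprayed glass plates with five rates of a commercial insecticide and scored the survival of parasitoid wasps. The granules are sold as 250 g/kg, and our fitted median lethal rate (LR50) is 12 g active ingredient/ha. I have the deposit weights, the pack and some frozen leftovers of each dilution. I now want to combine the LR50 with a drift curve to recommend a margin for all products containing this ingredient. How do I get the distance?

**Best answer:** Find where predicted drift falls below your LR50 divided by the required safety factor. First, though, verify that 12, because it inherits any error in the stated 250 g/kg. Packs are often within about a tenth of the label, but can be out by a quarter or more. Evidence on how often is limited, so test yours.

Have three representative portions analysed by validated chromatography against a certified standard. Send the frozen dilutions too. Without spiked storage controls, a low reading could reflect decay in the freezer, so ask the analyst about stability.

Recalculate each treatment as delivered g/ha = measured solution concentration (g/L) × measured deposit (L/ha), where 1 µL/cm² is 100 L/ha. Then refit mortality and take the new LR50 to the drift curve.

If every delivered rate were a fifth below its target, your LR50 would really be 9.6 g/ha, and a margin based on 12 would be too narrow. The original fit would look just as good, because all the rates shift together.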